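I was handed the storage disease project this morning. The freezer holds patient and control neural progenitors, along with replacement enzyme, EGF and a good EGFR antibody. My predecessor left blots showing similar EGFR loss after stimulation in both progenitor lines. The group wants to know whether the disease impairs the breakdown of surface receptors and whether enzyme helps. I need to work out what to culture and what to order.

My first thought is to add an enzyme arm to the old assay. But what would matching curves tell me? Loss of a receptor requires its own uptake and sorting, so EGFR could behave perfectly while another cargo stalls. The fault might also emerge only after differentiation. I could miss both the disease effect and its correction.

So I need neurons, in control, patient and treated patient sets, with progenitors kept for comparison. I also need a second route. The coxsackievirus and adenovirus receptor, CAR, enters through lipid rafts, so I will order an antibody and its ligand, canine adenovirus type 2 fiber knob protein.

Each ligand gets separate wells, at 200 ng/mL for 15 minutes at 4°C, followed by a ligand-free chase at 37°C. I will start by following CAR for 2 hours and EGFR for 24, adjusting until control neurons show clear loss. Each receptor gets its own curve of actin-normalized signal relative to baseline.

If just one persists, I will call the defect cargo-selective and see whether enzyme restores clearance. Evidence for this pattern is sparse, so I must not assume it.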